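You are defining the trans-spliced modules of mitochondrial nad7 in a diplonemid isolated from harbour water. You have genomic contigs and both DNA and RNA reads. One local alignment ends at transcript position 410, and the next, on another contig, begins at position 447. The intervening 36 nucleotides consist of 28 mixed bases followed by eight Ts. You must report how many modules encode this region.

Question 1. Why is "three modules" an unsafe answer?

Answer. Diplonemid module ends are often densely edited from A to I and from C to U. An ordinary aligner stops at such a cluster, so part of a known module can look like a separate, missing one.

Question 2. What should you do first?

Answer. Retrieve roughly 50 genomic bases beyond each match on the side facing the gap, in transcript orientation. Prolong both alignments without gaps, tolerating cDNA G over genomic A and cDNA T over genomic C, but not the reverse. Either side may contribute. Leftover Ts at the junction may be appended uridines.

Question 3. How does the outcome determine your report?

Answer. If the flanks explain the 28 mixed bases and DNA reads exclude genomic variants, report two modules with revised ends. Note substitutions and appended uridines separately, marking any T that could have either origin. Otherwise, run an equally tolerant search of every contig and raw DNA read, and call the stretch unassigned until its source turns up.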